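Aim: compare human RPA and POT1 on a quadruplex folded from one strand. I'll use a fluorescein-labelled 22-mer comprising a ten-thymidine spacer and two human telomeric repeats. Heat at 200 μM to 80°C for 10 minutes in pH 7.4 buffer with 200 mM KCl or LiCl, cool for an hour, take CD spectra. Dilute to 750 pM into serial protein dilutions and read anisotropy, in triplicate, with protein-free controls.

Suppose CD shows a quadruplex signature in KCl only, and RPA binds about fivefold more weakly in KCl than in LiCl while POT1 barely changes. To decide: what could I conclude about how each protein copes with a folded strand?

The sequence determines what can form. A quadruplex folded from one strand needs four guanine runs, whereas two telomeric repeats supply only two, and the thymidine spacer adds none. Any quadruplex seen by CD must therefore contain two or more strands. Annealing at 200 μM in 200 mM potassium favours such assembly, and a potassium-specific spectrum does not establish strand number. Multi-strand structures would account for all of the quadruplex present.

The DNA is then diluted roughly 270,000-fold to 750 pM. Two-stranded assemblies become much less favourable and may dissociate, while four-stranded ones can remain kinetically trapped for a long time. The binding wells could thus hold free strands, surviving assemblies or a changing mixture. CD on the concentrated stock cannot say which, and protein-free anisotropy need not distinguish them.

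Finally, anisotropy reports binding without showing where the protein sits. RPA can engage the ten-thymidine tail without opening a quadruplex, while POT1 could bind strands that have already dissociated. POT1's unchanged affinity might therefore mean that it encountered little folded DNA. RPA's fivefold shift could reflect surviving assemblies or a cation effect on binding itself.

Nothing can be concluded about how either protein handles an individually folded strand, because this oligonucleotide cannot form that structure. In particular, the data would not show that POT1 copes better than RPA. Use a four-run sequence such as AGGG(TTAGGG)₃, anneal it at low micromolar concentration or below, and confirm a single-strand fold by native gel and a concentration-independent melting temperature. Omit the long tail or test it as a separate variable, and run a non-folding control that retains the POT1 site in both salts to measure the cation effect.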